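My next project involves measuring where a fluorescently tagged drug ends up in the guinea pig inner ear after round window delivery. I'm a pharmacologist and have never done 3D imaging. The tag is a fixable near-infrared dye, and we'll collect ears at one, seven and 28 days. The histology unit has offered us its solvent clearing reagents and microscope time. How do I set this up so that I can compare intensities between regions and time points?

Pilot first to confirm that the tagged drug survives fixation and clearing, comparing against cryosections. You'll measure retained dye, so include a free-dye control.

Fix overnight in 4% paraformaldehyde, decalcify in 10% EDTA for two to four weeks, dehydrate and clear, without rocking, which can tear the organ of Corti. Stagger dosing so that time points are processed together, and image every ear after the same short interval in solvent, since dye and background can drift. With dibenzyl ether, stay under a week, or the stria vascularis can develop near-infrared fluorescence that mimics drug uptake. If ears must wait, clear in ethyl cinnamate instead. That limit is for mice, so check it in your pilot.

Include vehicle-only ears at each time point, on the same clearing schedule, because strial pigment can fluoresce in the near infrared. Albinos lack the pigment, but melanin binds many drugs. Opposite ears aren't reliable blanks.

Keep orientation and settings fixed, avoiding saturation in the brightest ears. Outline regions using 488 autofluorescence, subtract each region's vehicle background, and correct for depth and session with a dye-in-gel standard.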